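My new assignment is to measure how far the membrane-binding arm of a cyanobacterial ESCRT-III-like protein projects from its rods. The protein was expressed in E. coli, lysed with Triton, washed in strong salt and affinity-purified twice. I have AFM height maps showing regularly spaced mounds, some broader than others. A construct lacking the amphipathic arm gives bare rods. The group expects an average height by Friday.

A quick average could report the height of bacterial lipid as the length of a protein arm. The arm had access to E. coli membranes, and hydrophobically bound material can apparently persist through this sort of purification. It would sit wherever the arms repeat and disappear when they were deleted, so the bare rods settle nothing. The precedent in septins is only indirect, which means I need evidence for this protein.

1. I'll rescan both constructs with no lipid added, watching for mounds that merge or flatten into 4–5 nm patches. An arm should occupy about 1.2 nm³ per kDa once I account for the tip.
2. The decisive job is extracting each batch, plus buffer alone, with chloroform and methanol. I'll request mass spectrometry for phosphatidylethanolamine, phosphatidylglycerol and cardiolipin, and for Triton, which might form mounds itself.
3. I'll quantify phosphorus in the washed organic layer, since nucleotide would inflate a total reading. Standards will set my detection limit, and a spiked aliquot will give recovery. Subtracting the blank, then dividing by recovery and moles of protein, estimates phospholipids per subunit.
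4. If lipid turns up, I'll wash fresh, still-tagged protein on the resin with CHAPS and dialyze the detergent away. Then I'll measure the load again and verify that intact rods still form, because damaged rods could also lose their mounds.
5. I'll image the cleaned rods, add lipid back and image once more. Disappearance followed by return would strongly indicate cargo.

If sensitive assays find nothing and the mounds prove to have a fixed volume that the arms can account for, I can report an arm height. Until then, Friday's number is only the height of an unassigned feature.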